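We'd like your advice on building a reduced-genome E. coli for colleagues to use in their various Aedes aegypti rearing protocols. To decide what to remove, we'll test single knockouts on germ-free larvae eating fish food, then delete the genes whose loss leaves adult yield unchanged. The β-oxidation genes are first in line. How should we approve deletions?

Test every candidate from a low inoculum. At about 10⁸ CFU/mL, β-oxidation knockouts match wild type despite yielding fewer adults when started low, so you would build that weakness into your strain. For other pathways this is unsettled, so run both doses throughout, with wild-type and axenic controls. Begin around 10³ CFU/mL, confirmed by plating, and increase it if wild type performs unreliably. Count bacteria in water and larvae to catch poor growth or colonization. Approve a deletion only when adult yield holds up at both doses.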